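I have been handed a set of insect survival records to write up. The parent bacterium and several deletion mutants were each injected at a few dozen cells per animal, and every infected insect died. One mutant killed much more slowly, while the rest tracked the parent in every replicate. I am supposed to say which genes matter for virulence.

A few dozen cells sounds low, but nothing survived, so mildly impaired mutants could still be overwhelming the host. The slow mutant only tells me that severe defects show up. I need to dilute the parent in threefold steps until about 5–10% of insects survive, then compare every strain there and at three times that dose. I will plate the inocula to confirm that they match, watch for late deaths, and run log-rank tests against the concurrent parent. Until then, the overlapping mutants get only "no difference was detected at this dose."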